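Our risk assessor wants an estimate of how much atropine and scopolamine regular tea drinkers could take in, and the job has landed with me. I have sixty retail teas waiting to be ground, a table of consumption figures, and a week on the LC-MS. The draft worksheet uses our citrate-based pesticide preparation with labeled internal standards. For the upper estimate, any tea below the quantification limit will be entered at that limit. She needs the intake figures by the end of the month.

I should start by extracting the teas dry, shaking 2.5 g in 20 mL of acetonitrile for half an hour before any salts go in. The intake estimate depends on this choice. The water in a pesticide preparation can cut these alkaloids' signals considerably, most likely because citrate keeps them protonated and they leave with the bottom layer. Weaker signals mean higher quantification limits, and my upper estimate could end up describing the assay more than the tea.

Internal standards will not rescue a peak too small to measure, although they can make recovery look close to 100%. Before touching the sixty, I will therefore run blank tea both dry and hydrated, holding the acetonitrile constant. I need raw areas for spikes added before extraction (A), spikes added after it (B), and a matching solvent standard (C). A/B gives absolute recovery, and B/C below one shows suppression. I will hydrate only if those results justify it.

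Validation of the dry route extends only to green tea, and spikes may extract more easily than weed fragments. I will cross-check a contaminated tea with acidified aqueous methanol before calculating any intakes.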